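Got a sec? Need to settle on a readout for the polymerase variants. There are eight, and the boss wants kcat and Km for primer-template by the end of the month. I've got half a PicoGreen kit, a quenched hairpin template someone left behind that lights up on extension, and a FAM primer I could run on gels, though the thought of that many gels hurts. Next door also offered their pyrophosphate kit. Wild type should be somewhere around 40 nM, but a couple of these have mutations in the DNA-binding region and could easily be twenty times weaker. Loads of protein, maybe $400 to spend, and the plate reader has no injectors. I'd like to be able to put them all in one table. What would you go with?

I'd go with the hairpin. It gives continuous rates, and with dilute enzyme you can start reactions by multichannel. Test the leftover tube with wild type today, then put the money towards more. You'll want about 10 nmol from one batch.

- Use 20 µL in black non-binding 384-well plates, with your usual buffer, 0.1 mg/mL BSA and 200 µM of each dNTP. Prewarm, then start a few columns at a time with the dNTPs.

- Run twelve twofold hairpin dilutions from 4 µM down to 2 nM, in triplicate. That covers both a 40 nM and an 800 nM Km.

- Titrate each enzyme first, starting near 0.1 nM, so you can fit the first 10% of conversion. Keep it at least fivefold below the lowest hairpin concentration you fit, and check that doubling it doubles the rate.

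- Include no-enzyme and fully extended wells at every concentration. Their difference converts fluorescence to product and corrects for inner filtering at the top end.

- Put wild type on every plate, so the table holds together across days.

If a weak mutant won't saturate, report kcat/Km from the initial slope of its saturation curve and give Km as a lower limit. Include that column for everyone and all eight stay comparable. Call kcat apparent unless you've measured active fractions. Also, DNA release often limits turnover in these assays, so a weak binder can have a higher kcat without being better at the chemistry.

Use the FAM primer for one gel comparing wild type with your worst mutant, to confirm the ranking. If the hairpin fails, my fallback would be PicoGreen on EDTA-stopped time points, although it needs a long template and the background climbs with DNA concentration. The pyrophosphate kit probably isn't sensitive enough around a 40 nM Km.

Take today's test up to 4 µM, since a ligation beacon's signal can lag above a few hundred nanomolar, though your hairpin may be fine. If traces lag or corrected rates fall, check the amount of product on a gel before calling it substrate inhibition. If gel rates hold up, fit only below the affected concentrations, and use gel time courses for any mutant whose Km approaches or exceeds that limit.

Order as soon as the test works, since dual-labelled oligos can take two weeks, and do the enzyme titrations with the leftovers while you wait.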